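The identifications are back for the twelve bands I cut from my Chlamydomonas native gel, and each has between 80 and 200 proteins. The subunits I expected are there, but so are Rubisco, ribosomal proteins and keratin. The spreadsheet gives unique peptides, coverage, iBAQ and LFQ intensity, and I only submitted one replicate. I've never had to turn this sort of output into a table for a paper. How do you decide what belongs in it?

I would list the proteins that dominate or peak in each band, and put the complete identifications in a supplement. Finding 80 to 200 proteins per band is normal.

1. Remove decoy hits, proteins identified only by site, keratin and trypsin.
2. Require a 1% protein false discovery rate and at least two unique peptides. Flag small expected subunits with one convincing peptide as exceptions.
3. Rank by iBAQ as a percentage of each band's remaining total, which approximates molar share. A 1% cutoff is a reasonable start. State it and apply it consistently, marking any known subunits included below it.
4. Compare each protein's iBAQ across all twelve bands, since subunits of a complex should peak together. Avoid LFQ here, because its normalisation assumes broadly similar samples.
5. Judge Rubisco and ribosomal proteins by those profiles. They are often background, but Rubisco may really dominate a band near 550 kDa.

Give the band, apparent mass, assigned complex, accession, protein name, subunit mass, unique peptides, coverage and relative iBAQ. A heat map across bands makes a useful companion figure. Check that the search database included chloroplast and mitochondrial sequences before calling any subunit absent.

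One replicate supports a descriptive table if you say so and describe proteins as comigrating. Claims of new subunits need replication and independent evidence, such as co-immunoprecipitation.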